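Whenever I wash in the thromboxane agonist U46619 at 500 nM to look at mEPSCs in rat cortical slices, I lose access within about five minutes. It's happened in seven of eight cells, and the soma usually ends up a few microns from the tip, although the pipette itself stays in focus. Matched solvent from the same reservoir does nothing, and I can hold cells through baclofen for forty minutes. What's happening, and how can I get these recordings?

Most likely U46619 is constricting vessels in the slice and dragging the tissue away from your pipette. It contracts arteriolar smooth muscle and pericytes even without blood flow, and 500 nM is a strong dose. A moving soma with a stationary tip, plus your clean solvent and baclofen runs, fits that well.

To check, image a slice without patching, taking a frame every five seconds during wash-in. Look for vessels narrowing as nearby somata shift. The thromboxane receptor antagonist SQ 29,548 at 1 to 10 µM should prevent it, but would also block any neuronal effect through that receptor.

For recordings, choose cells as far as possible from penetrating arterioles, ideally over 100 µm, and use a snug harp with closely spaced strings. Even 50 to 100 nM can constrict vessels, so work down from there in fresh slices and use the highest dose that leaves them unchanged. Follow any slight drift of the soma with small manipulator movements. Monitor series resistance throughout and reject changes above about 20%, because worsening access shrinks minis and lowers their apparent frequency.

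If you still lose cells or need to test a constricting dose, apply the drug for 10 to 15 minutes, let the movement finish, and patch in its continued presence. Compare these with interleaved vehicle slices from the same animals. You'll need more cells and could miss a transient effect, but after seven losses in eight I'd switch early. Bear in mind that any mEPSC change could still be secondary to the vascular response.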